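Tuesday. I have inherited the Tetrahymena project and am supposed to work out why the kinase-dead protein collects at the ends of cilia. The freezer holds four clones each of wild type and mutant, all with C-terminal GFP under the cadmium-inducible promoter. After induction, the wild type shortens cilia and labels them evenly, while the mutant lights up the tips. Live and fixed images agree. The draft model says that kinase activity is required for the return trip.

Pictures like these can arise in two ways. The mutation may really block retrieval. Alternatively, active kinase may limit its own delivery, while dead kinase becomes concentrated enough for weak GFP self-association to hold it at the tip. That explanation is only a proposal, but nothing in my freezer excludes it. Every clone shares the tag, alive or fixed, and equal induction would not mean equal concentration at the tip.

So my first job is cloning. I will look up our GFP variant and put the unrelated monomer mCherry on both kinases, preserving the promoter, linker and terminus. I will check that the red wild type still shortens cilia, then compare all four at similar expression using mean intensities: (tip − background)/(shaft − background).

If the mutant stands above wild type with either tag, beyond clone scatter, I can study retrieval. If its red ratio falls to about one, the accumulation comes out of the model as a likely artifact, and I will cross-check with an HA-tagged version. For now, my notes describe only the GFP fusion.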